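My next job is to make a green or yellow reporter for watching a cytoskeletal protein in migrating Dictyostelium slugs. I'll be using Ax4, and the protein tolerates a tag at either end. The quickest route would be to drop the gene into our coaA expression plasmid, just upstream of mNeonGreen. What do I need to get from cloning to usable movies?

I should put Achilles in that position. In Ax4, plasmid-expressed mNeonGreen placed after a partner can be largely dark by the slug stage, so a good-looking dish of amoebae would tell me little about my movies. Achilles stays bright in slugs under the same promoter. Experience with mNeonGreen varies from lab to lab, so if someone already has that fusion, I'll test it before replacing it.

Either way, my procedure is the same.

1. I'll electroporate with 1 μg of plasmid and select in HL5 at 22°C, keeping untransformed cells for background measurements.
2. I'll wash the cells in phosphate buffer (12 mM KH2PO4, 8 mM Na2HPO4, pH 6.5), resuspend them at 2 × 10^7 cells/mL and spot 5 μL on 2% agar.
3. When slugs appear, at roughly 15–24 hours, I'll cut out the agar and invert it onto a coverslip carrying one or two 50 μm spacer rings filled with liquid paraffin.
4. I'll excite at 488 nm and collect through a 525/50 filter, which suits both tags.
5. I'll record growing cells and about ten entire slugs at identical settings, then subtract the background.

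That last step matters most. It would be easy to hunt down one beautiful cell and declare success, but a rare cell can show the right pattern in an otherwise dark slug.

If the signal persists across the slug and sits where it belongs, the construct stays. If an mNeonGreen version fades, I'll compare Achilles with an mNeonGreen-first fusion in the same vector, treating the reversal as something to try. If they all go dim, I'll look into the promoter, the plasmid, the partner and the optics. Otherwise, I'll make the movies with whichever remains bright and correctly localized.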